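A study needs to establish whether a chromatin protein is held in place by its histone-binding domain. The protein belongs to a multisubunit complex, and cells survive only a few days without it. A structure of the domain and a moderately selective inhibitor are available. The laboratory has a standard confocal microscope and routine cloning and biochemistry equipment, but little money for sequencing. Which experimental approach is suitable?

The best approach is to compare GFP-tagged wild type and a binding-pocket mutant by FRAP, leaving the endogenous protein in place to keep cells alive. Faster recovery or a smaller immobile fraction, at matched low expression, suggests that the domain helps anchor the protein.

Design two independent point mutants from the structure. Confirm loss of binding with histone peptide pull-downs, and check complex assembly by co-immunoprecipitation, since leaving the complex could also speed recovery. Blot for known chromatin-bound partners outside the complex too, as a mutant can assemble normally yet lose another anchoring contact. Salt extraction provides a cheap independent test.

Use brief inhibitor treatment as supporting evidence. It should mobilise wild type without further affecting the mutant.

If the mutant behaves normally, repeat after about 48 hours of siRNA knockdown with resistant constructs, because endogenous protein may mask the defect.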